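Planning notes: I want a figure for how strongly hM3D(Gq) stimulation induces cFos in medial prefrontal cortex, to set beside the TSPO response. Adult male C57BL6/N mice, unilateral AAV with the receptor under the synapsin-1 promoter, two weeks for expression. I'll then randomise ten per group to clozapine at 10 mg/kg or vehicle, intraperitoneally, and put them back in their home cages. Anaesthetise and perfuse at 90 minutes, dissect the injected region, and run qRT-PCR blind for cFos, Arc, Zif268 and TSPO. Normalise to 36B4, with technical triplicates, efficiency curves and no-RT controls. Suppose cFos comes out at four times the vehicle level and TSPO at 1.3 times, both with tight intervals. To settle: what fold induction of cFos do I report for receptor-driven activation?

The two groups differ in both receptor activation and exposure to clozapine. To credit the whole difference to hM3D(Gq), clozapine would need to do very little to prefrontal cFos on its own.

At 10 mg/kg that assumption fails. The receptor can be activated by roughly 0.1 mg/kg or less, so I would be giving about a hundred times what is needed. This is a sedating dose that engages native serotonin, histamine, muscarinic, adrenergic and dopamine receptors. Inducing cFos in medial prefrontal cortex is a characteristic action of clozapine at such doses, and 90 minutes is within the response window. The drug alone could supply a substantial part of a fourfold rise.

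Randomisation, blinding and the PCR controls make the measurement reliable, but cannot separate these two causes. Arc and Zif268 can also respond to the drug, and the 1.3-fold TSPO change has the same attribution problem. The uninjected hemisphere would give a rough indication of the drug effect, but it receives callosal input from the stimulated side, so it is an imperfect baseline.

I should lower clozapine to about 0.1 mg/kg and add mice carrying a matched control AAV without the receptor, giving each virus group either clozapine or vehicle. The receptor-driven effect is then the clozapine-to-vehicle ratio in hM3D(Gq) mice divided by the same ratio in control-virus mice, tested as the virus-by-drug interaction on ΔCt values. TSPO gets the same analysis.

As planned, the experiment gives no fold induction that I can report as receptor-driven. Fourfold describes only the combined effect of high-dose clozapine and receptor activation, and the figure I want has to come from the comparison with control-virus mice.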